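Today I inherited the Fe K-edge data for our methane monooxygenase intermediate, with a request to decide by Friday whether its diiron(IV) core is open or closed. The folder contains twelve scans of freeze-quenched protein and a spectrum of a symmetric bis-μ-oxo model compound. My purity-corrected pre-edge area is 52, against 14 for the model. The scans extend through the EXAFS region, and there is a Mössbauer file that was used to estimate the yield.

Pre-edge area reflects departure from centrosymmetry, whichever oxygen causes it. Lopsided bridges could lift a closed core's area about fourfold, so my 52 fits either answer. That factor has only slim computational backing, and I will recalculate it here. To decide, I need the other data. I will fit the Fe–Fe distance, expecting roughly 2.8–3.0 Å for closed and at least 3.2 Å for open. Then I will simulate each candidate's Mössbauer spectrum from its two calculated shifts and the observed splitting. A long distance with one narrow doublet would support opening, whereas two doublets alone would settle nothing.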